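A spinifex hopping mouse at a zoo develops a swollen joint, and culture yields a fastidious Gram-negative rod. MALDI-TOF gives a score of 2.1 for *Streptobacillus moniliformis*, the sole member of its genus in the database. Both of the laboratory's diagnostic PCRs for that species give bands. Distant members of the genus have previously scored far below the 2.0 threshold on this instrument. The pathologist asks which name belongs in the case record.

**1. Which name is justified?**

Record "*Streptobacillus* sp.", noting the species as presumptive. An unlisted sister species can share enough peaks and primer sites to pass all three tests.

**2. Why are the earlier low scores insufficient reassurance?**

Distant relatives share fewer peaks, so they can fail while close ones pass.

**3. How could you check?**

Evidence for this error is limited and varies between laboratories, so run a confirmed sister lineage on your instrument. For this isolate, compare its genome with the type strain's, requiring at least 95–96% average nucleotide identity.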